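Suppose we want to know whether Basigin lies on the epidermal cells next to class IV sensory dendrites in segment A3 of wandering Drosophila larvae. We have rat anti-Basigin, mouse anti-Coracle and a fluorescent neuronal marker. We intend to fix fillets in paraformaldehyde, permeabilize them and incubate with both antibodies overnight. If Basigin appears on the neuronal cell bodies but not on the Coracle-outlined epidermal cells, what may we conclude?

Start with what produces a specific signal. A cell must contain the protein, and the procedure must make that protein detectable in that cell. A bright neuron shows that both conditions hold in the neuron. A dark epidermal cell shows that at least one fails in the epidermis, without saying which.

To get from darkness to absence, we would have to assume that detectability carries over from neurons to epidermis. With this antibody, that assumption is unsafe. Fixing first can leave epidermal Basigin undetectable while sensory neurons and neuromuscular junctions still stain. Coracle cannot close the gap, since it reports on another antibody and another protein.

We therefore need a procedure that gives signal in the epidermis itself. Applying the same antibody before fixation does so. Fixation might mask the epitope, or live incubation might cluster sparse protein, but the cause is unknown and the argument needs neither explanation. The steps are these:

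1. Cover unfixed fillets with rat anti-Basigin at 1:100 for 15 minutes at room temperature. Omit detergent to preserve the membranes.
2. Remove unbound antibody with three PBS rinses at 3-minute intervals.
3. Fix at once in 4% paraformaldehyde for 18 minutes at room temperature.
4. Permeabilize, taking 0.3% Tween-20 as a first guess. Its reported advantage over Triton X-100 is unproven, and Tween-20 alone does not rescue fixed-first epidermis.
5. Add anti-Coracle, wash, and apply the secondaries. Image beside a control lacking the Basigin primary.

Look for signal at epidermal borders and on dendrite stretches that overlap Coracle. Because the antibody meets intact cells, it misses intracellular pools. Independent GFP traps give a similar pattern, which argues against pure artifact without establishing specificity.

We should conclude nothing about epidermal absence from the overnight stain, and answer the question with fillets labeled before fixation.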